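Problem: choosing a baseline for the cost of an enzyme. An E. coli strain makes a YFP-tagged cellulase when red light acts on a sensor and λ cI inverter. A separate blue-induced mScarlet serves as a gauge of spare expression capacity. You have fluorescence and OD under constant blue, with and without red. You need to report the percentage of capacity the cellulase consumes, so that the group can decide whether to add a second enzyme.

The culture without red is making the most cI, so it is not a resting baseline. High cI can depress a circuit with no designed cI target. Red light removes repressor while adding cellulase, and the recovery of mScarlet can hide the enzyme's cost or make it appear negative.

Calculate R as background-corrected mScarlet/OD with red divided by that without. A value above one suggests repressor-associated suppression, and a value below one suggests burden. A value near one may be cancellation. Do not report 1 − R as the cost yet.

Repeat with the same sensor lacking the inverter. If the red dependence disappears, the inverter is implicated. This control reverses the light response and may give severalfold less enzyme, so it does not match the load.

To estimate cost, keep the inverter, delete the cellulase fusion, and compare mScarlet between the full and deleted strains under red plus blue, where cI should be similarly low. This check is reasoned but unproven. Suppression itself rests on evidence from one strain, and a costly enzyme may outweigh it.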